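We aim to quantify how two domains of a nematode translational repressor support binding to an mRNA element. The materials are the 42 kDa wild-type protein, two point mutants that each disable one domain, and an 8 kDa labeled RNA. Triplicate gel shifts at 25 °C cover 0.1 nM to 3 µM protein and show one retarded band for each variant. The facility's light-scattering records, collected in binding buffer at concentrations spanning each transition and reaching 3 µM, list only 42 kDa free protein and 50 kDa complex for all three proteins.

The analysis will use a conventional single-site model. Comparing mutant affinities this way fails when disabling a domain changes self-association, because even a lone band may then represent a multimer with a different stoichiometry from wild type. Here the recorded complex mass equals one protein plus one RNA for every variant across the relevant concentrations, and the free proteins remain monomeric. We will therefore proceed without additional sizing or new constructs.

1. We will measure bound and free RNA in each lane from unsaturated images, subtract local background, and calculate f = bound/(bound + free).

2. We will fit each replicate to f = A × P/(Kd + P), where P is protein concentration and A is the plateau. This requires total RNA to be well below Kd. Where it is not, we will use f = A × [S − √(S² − 4PL)]/(2L), with P as total protein, L as total RNA and S = P + L + Kd.

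3. We will inspect residuals and confirm that each curve approaches saturation. If a mutant binds too weakly to define its midpoint, we will give a lower bound on Kd.

4. For each protein, we will average ln Kd across replicates and calculate its standard error, s.

5. We will calculate ΔΔG = RT × [mean ln Kd(mutant) − mean ln Kd(wild type)], using RT = 0.592 kcal/mol. Its standard error is RT × √[s(mutant)² + s(wild type)²]. Positive values indicate weaker binding, with a tenfold change corresponding to about 1.4 kcal/mol.

6. We will tabulate Kd, ΔΔG and their uncertainties together with buffer, temperature and complex mass.

Each ΔΔG will be interpreted as the contribution of the disrupted contacts while the other domain remains intact. The two values need not sum to the total binding energy, since linked domains can influence each other's binding.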